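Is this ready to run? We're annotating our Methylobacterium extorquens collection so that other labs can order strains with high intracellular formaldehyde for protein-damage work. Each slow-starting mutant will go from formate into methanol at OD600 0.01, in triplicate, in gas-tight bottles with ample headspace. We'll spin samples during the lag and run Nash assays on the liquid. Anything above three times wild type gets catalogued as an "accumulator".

**Top answer:** Many people would ask about methanol evaporating during a long lag, but your sealed bottles cover that.

My concern is that the label makes a claim about contents, while the test measures discharge. Cells discharge more of a compound when it piles up within them, and they also do so when they become worse at keeping it. No threshold applied to the discharge tells you which has happened.

Your cutoff would thus admit poor retainers along with true accumulators. Someone could order one, find no extra protein damage, and conclude that high intracellular formaldehyde is harmless, without ever having studied a cell that had it.

In this species, a mutant can lag, exceed your threefold cutoff comfortably, and still have wild-type internal formaldehyde and undiminished viability. The plan needs to use the pellets you were going to throw away.

Increase the starting OD600 to about 0.2, and allow over 5 mL per sample, every two to three hours. Include wild type throughout, as it has a transient spike of its own. After plating for viable counts, pellet 5 mL and remove every trace of liquid. Resuspend in a small, noted volume of Tris-saline and bead-beat for five one-minute rounds, with two minutes on ice after each. Incubate 50 µL of cleared lysate with 50 µL of 34 mM Purpald for 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh standards. Convert to concentration per cell volume, assign "accumulator" on that figure, and list viability beside it.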